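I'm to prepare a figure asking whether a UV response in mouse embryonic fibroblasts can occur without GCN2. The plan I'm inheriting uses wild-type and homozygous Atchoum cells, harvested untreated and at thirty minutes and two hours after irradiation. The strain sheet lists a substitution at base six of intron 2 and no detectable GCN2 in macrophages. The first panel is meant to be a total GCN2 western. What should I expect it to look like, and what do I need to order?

I should expect a band in the Atchoum lanes, including the untreated one. These fibroblasts show GCN2 with or without UV, so the planned panel won't demonstrate absence. Worse, if the response persisted in them, I couldn't say that it occurs without GCN2.

The substitution damages a splice donor but leaves every coding exon in place. Probably some transcripts still give protein. I won't write that fibroblasts splice differently from macrophages, because a less sensitive assay might simply have missed protein in macrophages. Nor can I assume that what remains is full-length or active. Many splice mutants really are effectively null, but a strain sheet can't settle that for my cells.

The essential order is therefore fibroblasts carrying the exon 12 deletion, Eif2ak4^(tm1.2Dron), with matched wild-type cells. The deletion cells show no total or phosphorylated GCN2, even after UV. Once they arrive, I'll proceed as follows.

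1. I'll pick a total GCN2 antibody that binds outside any skipped exons. A phospho-specific antibody alone can't tell me whether protein is absent.
2. I'll harvest all three genotypes untreated and at both times after irradiation.
3. I'll load equal amounts, check the transfer, and include twofold dilutions of wild type so that I know how little GCN2 I can see.
4. I'll compare Atchoum directly with the deletion. A band found in Atchoum and missing from the deletion means residual protein. If all three genotypes share it, I'll suspect cross-reactivity and change antibodies.
5. If only wild type gives a band, I'll record the detection limit and check my sensitivity and epitope, since I expect protein from this particular allele.

The switch may mean housing another mouse line, and the biological answer may come out the same. Atchoum against wild type would do if I were asking only whether that mutation alters the response. My figure makes a claim about absence, so I'll build it on the deletion.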